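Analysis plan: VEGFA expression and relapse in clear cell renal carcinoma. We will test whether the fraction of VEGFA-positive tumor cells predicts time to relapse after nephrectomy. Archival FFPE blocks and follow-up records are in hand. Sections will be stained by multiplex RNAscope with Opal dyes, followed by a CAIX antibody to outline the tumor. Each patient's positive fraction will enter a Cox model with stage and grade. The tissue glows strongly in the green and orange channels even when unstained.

The model needs trustworthy spot counts, so we will photobleach after AMP3 and before the first HRP reagent. The assembled amplification trees survive well enough to count, and no dye is yet present to be damaged. Bleaching during pretreatment impairs staining, probably through alkaline RNA degradation. Weakly expressing cells would then be called negative, distorting the predictor and its hazard ratio.

Slides will receive normal pretreatment, including the kit's peroxide block, then probes, AMP1–3 and a PBS rinse. They will lie on a white lightbox for 30 minutes in fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS. Thorough rinses in sterile deionized water and wash buffer will precede channel development and CAIX staining.

Because support for this timing is only qualitative, we will first image adjacent bleached and unbleached sections with PPIB and dapB probes at identical settings. Cohort staining will start once background falls, PPIB spots per cell hold, and dapB remains essentially blank. If counts drop, we will shorten the bleach and keep its position.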